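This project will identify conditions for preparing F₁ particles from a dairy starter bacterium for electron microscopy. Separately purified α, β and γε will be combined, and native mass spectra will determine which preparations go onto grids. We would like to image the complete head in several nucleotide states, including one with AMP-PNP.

Peaks arise as αβ pairs join γε, giving masses of M(γε) + n[M(α) + M(β)]. Reaching n = 3 can depend on the exact ligand, and AMP-PNP may stop at two even when hydrolysis is unnecessary. Success with one nucleotide will therefore not qualify another.

We will assemble with ATP, ADP, ATPγS, AMP-PNP and no nucleotide in parallel, advancing only preparations that reach three. Absence will count only when ATP gives full rings at identical settings. Because existing evidence is mixed, the analyst must verify the pattern for this species.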